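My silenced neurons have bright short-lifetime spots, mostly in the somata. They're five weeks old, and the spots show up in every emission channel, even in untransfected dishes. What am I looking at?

You're almost certainly looking at lipofuscin, the autofluorescent material that builds up in lysosomes as neurons age. Somatic granules with broad emission and a short lifetime are typical at five weeks, and seeing them in untransfected dishes rules out your constructs. Silencing might change how much accumulates, but you'd need age-matched active cultures to tell.

To confirm it, add about 50 nM LysoTracker to an untransfected dish for 30 minutes, imaging the same cells before and after. The original spots should sit mostly within labelled lysosomes. If the neurons have smooth processes and normal nuclei, the granules alone are no reason to discard them.

They do matter for lifetime measurements, because their fast decay can look like FRET. I'd deal with them in this order:

1. Exclude the somata if you're measuring terminals, and mask remaining granules using a channel where your fluorophores don't emit, such as far red. Expand the mask by a few pixels and apply it before binning. Avoid masking by lifetime alone, which would remove real FRET too.
2. Record untransfected dishes, both silenced and active, at your experimental settings. These show how much background reaches the regions you analyse and whether it differs between conditions.
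3. If you need the somata, use a phasor plot to locate the granules' signature from those dishes and identify pixels pulled towards it. This is usually more reliable than adding another exponential.
4. If too little clean signal remains, use cultures at two to three weeks, provided the biology allows it. A narrower donor filter or brighter donor also helps.

For fixed-cell staining, TrueBlack or 0.1% Sudan Black B in 70% ethanol quenches lipofuscin well, although Sudan Black adds far-red background. I wouldn't use either for lifetime work, since they can affect your labels too.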